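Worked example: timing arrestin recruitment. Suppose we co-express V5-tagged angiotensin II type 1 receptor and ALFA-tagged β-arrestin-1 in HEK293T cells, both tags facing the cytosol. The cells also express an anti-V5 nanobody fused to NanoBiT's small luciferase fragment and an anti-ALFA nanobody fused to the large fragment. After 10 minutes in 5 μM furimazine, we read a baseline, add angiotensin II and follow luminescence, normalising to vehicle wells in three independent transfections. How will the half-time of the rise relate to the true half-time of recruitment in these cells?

The nanobodies are the first thing to consider, since an anti-V5 nanobody that also bound ALFA would put both luciferase fragments on arrestin. However, V5 is a proline-containing peptide and ALFA is an unrelated, charged helix, so there is little basis for cross-recognition. Binding would have to compete with the very tight ALFA nanobody, and it would mainly add background. Both nanobodies also have hours to load onto their own tags before stimulation, so their binding should add little delay. Their bulk could hinder phosphorylation or docking, but any such effect is part of recruitment in these cells.

The luciferase fragments could also hold the partners together or be slow to produce light. The standard small fragment, though, has very weak affinity for the large one, roughly 200 µM, and complementation is reversible within seconds, with no chromophore maturation. Recruitment to this receptor typically develops over tens of seconds to a few minutes, and arrestin already binds it stably. A lag of a few seconds would matter only if your rise were unusually fast. This assumes ordinary SmBiT rather than high-affinity HiBiT.

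Furimazine is consumed and decays, which could make the signal peak early. Ten minutes allows it to equilibrate, however, and the vehicle wells correct shared drift along with the disturbance of adding liquid. Brighter stimulated wells could consume it faster, but depletion would have to be substantial within the first few minutes to move the half-time much. That is unlikely at moderate expression, and a comparison at higher furimazine would reveal it.

I would expect the luminescence half-time to approximate the true recruitment half-time in these cells, probably running a few seconds late because of mixing and complementation. Inject with prompt mixing, hold the temperature steady, read every few seconds, and take the half-time from the vehicle-normalised rise to its initial plateau.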